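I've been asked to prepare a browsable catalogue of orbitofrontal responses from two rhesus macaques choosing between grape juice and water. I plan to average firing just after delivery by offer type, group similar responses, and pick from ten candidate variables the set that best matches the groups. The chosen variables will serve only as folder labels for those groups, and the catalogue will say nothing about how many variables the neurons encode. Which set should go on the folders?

I would normally take the subset with the highest adjusted mutual information (AMI) against my k-means clusters. That is risky as a count of encoded variables: in such recordings it selects about half as many as regression, although the true number is unknown.

But I only need folder labels, and the peak is by definition the best chance-corrected match. I'll assign responses to their nearest variable in each subset, score those assignments against the clusters, and skip two-cluster solutions if I mirror the responses. The winning subset goes on the folders.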